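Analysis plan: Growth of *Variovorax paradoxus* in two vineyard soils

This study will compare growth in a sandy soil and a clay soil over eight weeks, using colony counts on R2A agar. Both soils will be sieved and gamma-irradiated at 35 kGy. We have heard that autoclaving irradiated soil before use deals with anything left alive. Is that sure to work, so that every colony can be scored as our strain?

No. Autoclaving is a workable additional treatment, but it has not been shown to guarantee sterility. Heavy irradiation can also leave soil unsterile, and any other organisms growing on R2A would inflate our totals. Attribution will therefore depend on uninoculated controls for each soil.

We will put the equivalent of 40 g of dry soil into each 500 mL screw-capped glass bottle. Within a few days before inoculation, every bottle will be autoclaved once, with its cap loose, for 20 minutes at 123°C and 17 psig.

After cooling, test bottles will receive 1 mL of washed cells at about 2 × 10^5 CFU per mL and enough sterile water to bring the contents to 50 g, giving about 4 × 10^3 CFU per gram. Controls will be brought to 50 g with sterile water only. All will be held in the dark near 22°C, with evaporated water replaced weekly.

For each count, about 0.6 g of soil will be vortexed in 1 mL of 0.85% NaCl and spun at 60 × g for one minute. The supernatant will be diluted and spread on R2A. Controls will be plated at the start and after four and eight weeks, including undiluted supernatant, and their plates observed for no less than a week.

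If a soil's controls produce colonies, its totals will not be scored as *Variovorax*. We will either autoclave and retest, treating both soils alike, or count on a selective medium that supports our strain and yields nothing from control soil. If controls cannot be completed, we will identify representatives of every colony type before assigning any counts.

If both soils' controls are blank at all three times, we will accept the R2A totals as recoverable inoculant, report the detection limit, and compare the change in log CFU per gram between soils.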